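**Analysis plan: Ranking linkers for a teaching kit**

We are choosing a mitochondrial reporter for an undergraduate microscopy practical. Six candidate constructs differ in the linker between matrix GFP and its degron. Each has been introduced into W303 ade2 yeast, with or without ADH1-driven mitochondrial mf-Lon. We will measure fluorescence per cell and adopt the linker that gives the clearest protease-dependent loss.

Linkers will be ranked only in cultures that have exhausted their adenine. Until adenine runs low and growth slows, these cells show little degradation despite constitutive protease expression, so routine log-phase imaging could make every linker look useless. We will grow fresh colonies in synthetic medium containing 19 mg/L adenine for 16–18 hours at 30°C, without back-dilution or further adenine, and check for reddening. Each score will be one minus the ratio of fluorescence with protease to fluorescence without it, using background-corrected images of cultures harvested together.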